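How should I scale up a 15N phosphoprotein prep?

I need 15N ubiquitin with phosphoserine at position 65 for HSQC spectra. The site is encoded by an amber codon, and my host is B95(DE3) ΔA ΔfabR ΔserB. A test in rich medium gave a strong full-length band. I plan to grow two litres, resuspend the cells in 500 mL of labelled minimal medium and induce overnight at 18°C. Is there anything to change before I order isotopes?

Best answer: Skip the resuspension. Your strain lacks release factor 1, so under that protocol ordinary tRNAs often read the amber codon. The band stays strong, yet up to 90% may lack phosphate.

Dilute a non-inducing starter 1:100 straight into complete labelled medium, such as Celtone complete. Induce at OD600 0.6–0.8 with 1 mM IPTG and express at 37°C, going towards 25°C only for solubility. Roughly 80–90% phosphorylation is realistic, but sites may differ. Rehearse without isotope first, and run the purified product beside ordinary ubiquitin on a Phos-tag gel.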